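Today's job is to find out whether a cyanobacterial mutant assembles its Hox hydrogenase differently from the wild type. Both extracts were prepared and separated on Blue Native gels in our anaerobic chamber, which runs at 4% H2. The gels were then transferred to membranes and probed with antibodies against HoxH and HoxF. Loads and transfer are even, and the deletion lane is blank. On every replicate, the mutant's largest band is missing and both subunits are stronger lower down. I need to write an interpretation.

Could the chamber gas explain that missing band? It could if I were reading an activity stain, where dilute hydrogen can leave an intact complex invisible and an inventory needs 100% H2 in a sealed vessel. These bands come from antibodies, however, and their detection requires no hydrogen turnover. Both subunits have actually shifted position. I will therefore quantify each band as a fraction of its lane's signal, as usual, and report that the large complex is less assembled or less stable in the mutant. No repeat under pure hydrogen is needed.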